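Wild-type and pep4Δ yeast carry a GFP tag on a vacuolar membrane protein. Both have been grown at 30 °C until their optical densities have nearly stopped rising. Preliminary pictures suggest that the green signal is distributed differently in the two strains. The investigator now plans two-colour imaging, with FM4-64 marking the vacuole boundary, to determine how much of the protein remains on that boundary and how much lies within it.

The usual approach gives both strains a 30 minute chase and treats everything red as vacuolar membrane. That timing suits log phase, but in these early stationary cells much of the dye will not have arrived.

**Question 1. How long should the investigator allow, and why?**

Allow about 3 hours for wild type. FM4-64 moves from the cell surface through endosomes to the vacuole, and delivery slows markedly at this stage. Cells lacking Pep4 or Atg15 lag further, and many still show surface staining and dots at 3 hours. Those dots can pass for vacuole fragments. Identical treatment can therefore label different compartments in the two strains, so the chase must be established for each.

**Question 2. How is each chase established?**

Choose the imaging age from growth curves. About 32 hours after dilution to OD600 0.2 is workable in synthetic glucose medium with casamino acids. Give a 5 minute pulse of 2 µM dye, wash, and chase at 30 °C. Carry out all three operations in the culture's own cell-free medium, because refeeding can inhibit the protein internalization being measured.

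Inspect wild type at 3 hours, and try 3, 4 and 5 hours for the mutant. Record the proportion with distinct rims, verified by transmitted light, and the proportion with surface or dotted fluorescence. Keep the shortest chase that reliably reveals the vacuole. This check matters because support for the timings is sparse and qualitative, and longer waits may still fail.

**Question 3. How is the final comparison kept fair?**

Protein turnover continues while the dye travels, so stain the slower strain first and image both at the same culture age. Add a wild-type control at the longer chase. If mutant staining remains partial, state the fraction affected and find the boundary by transmitted light or another marker. Any protein marker needs validation, since it may itself enter the lumen.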